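A mutant growing normally without manganese is easily scored as indifferent to that metal. Yet when a bacterial screen restores the other metals, iron can conceal the defect, possibly by taking manganese's place in enzymes.

Iron-uptake assays have a related weakness. Casamino acids, a protein digest added as food, can themselves ferry iron into bacteria. Controls flourish without the carrier under test, obscuring its value. Both media relieve the shortage they were meant to impose.

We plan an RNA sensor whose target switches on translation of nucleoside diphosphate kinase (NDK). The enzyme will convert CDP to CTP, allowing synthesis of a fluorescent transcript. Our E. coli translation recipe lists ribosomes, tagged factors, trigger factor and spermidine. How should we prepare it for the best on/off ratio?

An off state that relies on scarcity will leak if any ingredient supplies what is missing. Host NDK in our components acts like the iron or the digest, so target-free samples would glow and a tight switch would seem faulty. Because several components can carry it, one omission is not enough.

1. Exclude purified NDK and trigger factor. This dispensable chaperone can remain heavily contaminated after stringent repurification.
2. Purify the other tagged proteins on two successive affinity columns under stringent conditions.
3. Wash ribosomes twice with 0.33 M KCl and 1% Triton X-100, then remove the wash buffer.
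4. Expect reduced translation yield, and verify that NDK mRNA still raises fluorescence above background.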